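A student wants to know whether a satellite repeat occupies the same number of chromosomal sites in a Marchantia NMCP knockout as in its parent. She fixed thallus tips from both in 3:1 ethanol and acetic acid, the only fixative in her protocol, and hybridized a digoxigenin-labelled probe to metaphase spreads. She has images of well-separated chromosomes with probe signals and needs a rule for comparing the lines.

A spot appears where target DNA is present and the probe can pair with it. In formaldehyde-fixed nuclei, detection can fail in a mutant alone, which calls for lighter fixation. These spreads never met formaldehyde, so that concern does not apply and ordinary counting is appropriate. Each metaphase chromosome has two sister chromatids, so paired dots at one position represent one site. She should therefore select complete spreads by DAPI, count sites per spread blind to genotype, and compare the counts across independent plants, keeping her preparation as it is.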